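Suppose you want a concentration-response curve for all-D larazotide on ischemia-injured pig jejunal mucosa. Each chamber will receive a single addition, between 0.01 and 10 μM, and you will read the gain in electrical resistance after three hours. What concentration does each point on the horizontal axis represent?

Start from the bath. This tissue removes the D peptide's terminal glycines, so it lasts only about twice as long as the L form. Assuming first-order loss, dC/dt = −kC, giving C = C₀exp(−kt) and a half-life of 0.693/k. The added concentration is therefore only a starting value.

Labs disagree on survival, so obtain your own k from an LC-MS time course of the parent. The two forms leave different main fragments, so also follow products trimmed from each end and both. If breakdown appears, time the readout around your half-life and keep the dose range broad instead of shifting it upward.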